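When one part of a model is fixed wrongly, the adjustable parts make up the difference. Neutron scattering from oil and water mixtures is usually fitted with a single blurred boundary. Sugar surfactants probably add another layer, and a handsome fit can then overstate the boundary's area and understate its roughness.

Likewise, physiologists calibrate voltage-sensitive dyes against voltages calculated from assumed ion permeabilities. Overstate those for sodium and chloride, and the voltage range shrinks, making the dye seem too sensitive. In both cases, an assumption comes back disguised as a measurement.

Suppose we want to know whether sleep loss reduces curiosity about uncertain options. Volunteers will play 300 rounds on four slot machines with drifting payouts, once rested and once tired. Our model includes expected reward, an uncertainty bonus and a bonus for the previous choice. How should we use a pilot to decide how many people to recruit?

This model fixes the reach of habit at one round, much as the others fixed a boundary or a permeability. But people also repeat older choices. Recently played machines are the least uncertain, so that repetition gets scored as dislike of uncertainty. If tiredness weakens both habit and curiosity, the changes could cancel in the estimate, and extra volunteers would only sharpen a misleading answer.

Before calculating power, replace the previous-choice bonus with a fading trace of all choices. Start each machine at zero, and after every round move it a fitted fraction toward one if chosen and zero otherwise. Let sleep loss shift both that fraction and the trace's weight. For uncertainty, also try counting the different machines played since each was last chosen, which can fit at least as well as a formal estimate. Then simulate from the pilot fit, and recruit enough people to tell changed exploration from changed habit.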